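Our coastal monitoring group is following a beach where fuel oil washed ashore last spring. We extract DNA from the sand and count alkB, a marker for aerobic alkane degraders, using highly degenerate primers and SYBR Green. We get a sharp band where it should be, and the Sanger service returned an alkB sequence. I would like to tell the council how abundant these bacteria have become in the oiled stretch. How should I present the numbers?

For now, present them as apparent alkB copies per gram, and say that amplification of other genes may have raised them. Degenerate primers can copy unrelated DNA, all of which lights up with SYBR. It can sit inside your sharp band and, when spread across many rare sequences, leave the Sanger read looking convincing.

To say more, assay unoiled sand from that beach and deep-sequence its products alongside those from high and low oiled samples. Keep the same primer mixture, with adapters on every primer. Group the merged, quality-filtered reads at about 97% identity and search a general nucleotide database. Screen initially at 70% identity and coverage to known alkB, then check the annotations and a reference tree.

Multiply each count by the share of its reads confirmed as alkB, and repeat with unresolved reads included. This is a rough stress test, because preparing libraries changes those shares. Claim enrichment only if oiled sand stays clearly above unoiled sand. If it does not, or the alkB share is small, rebuild the primers around confirmed beach sequences and measure again.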